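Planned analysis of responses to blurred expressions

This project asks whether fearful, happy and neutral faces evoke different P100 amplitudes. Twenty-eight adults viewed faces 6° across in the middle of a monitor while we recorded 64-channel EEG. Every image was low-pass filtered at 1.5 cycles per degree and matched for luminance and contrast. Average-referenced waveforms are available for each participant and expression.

Small, central high-pass faces can invert the deflection at O1, Oz and O2, which calls for measuring at PO7 and PO8. The likely cause is fine detail, and all our images have had that removed. We will therefore use the standard O1, Oz and O2 cluster.

Because findings vary among setups, we will confirm a positive peak for each expression at each site. We will then extract the highest local maximum between 60 and 140 ms, lengthening that range for all expressions if required, and compare amplitudes by repeated-measures ANOVA without presuming an order.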